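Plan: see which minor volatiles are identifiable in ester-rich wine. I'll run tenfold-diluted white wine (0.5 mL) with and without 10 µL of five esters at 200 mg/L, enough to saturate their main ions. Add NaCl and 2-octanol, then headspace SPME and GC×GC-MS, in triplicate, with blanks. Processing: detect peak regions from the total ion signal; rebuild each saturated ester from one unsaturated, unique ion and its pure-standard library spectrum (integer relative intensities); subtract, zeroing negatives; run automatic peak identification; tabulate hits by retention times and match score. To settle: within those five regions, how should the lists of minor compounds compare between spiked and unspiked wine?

The spike adds 2 µg of each ester, about 4 mg/L in the vial, equivalent to 40 mg/L in undiluted wine. The wine's minor compounds are unchanged, so perfect subtraction might seem to promise matching lists. What matters is how the subtraction error compares with those minor signals.

Integer intensities carry rounding errors of up to about 0.05% of the base peak on a 999 scale, or 0.5% on a 100 scale, and weaker ions are absent altogether. Scaling from a weak, unsaturated ion adds more error: an intensity listed as 10 is uncertain by 5%, which carries into the whole reconstruction. If an ester is roughly a thousand times larger than a neighbour, rounding alone leaves errors comparable to that neighbour's signal. Differences between library and measured spectra add to them.

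Undersubtracted ions remain as peak-shaped residues that software can match to unrelated compounds. Oversubtracted ions, including clipped channels, become zero, deleting fragments that real neighbours share with the ester. These errors are systematic, so they can recur across triplicates while being absent from ester-free blanks. Competition on the SPME fibre could also weaken real peaks, although its size depends on the coating and can be checked using 2-octanol and peaks outside these regions.

The lists will therefore probably differ. Spiked wine should show extra, spurious hits around the esters, while some real compounds lose match quality or disappear. Well-resolved neighbours should persist. Run the five esters alone in matched model wine through identical processing to reveal residual artefacts and standard impurities, and rebuild peaks from full-precision, unsaturated spectra measured on the same instrument. Accept a minor compound only if its distinctive ions form their own peak in the unsubtracted data, with appropriate retention in both dimensions.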